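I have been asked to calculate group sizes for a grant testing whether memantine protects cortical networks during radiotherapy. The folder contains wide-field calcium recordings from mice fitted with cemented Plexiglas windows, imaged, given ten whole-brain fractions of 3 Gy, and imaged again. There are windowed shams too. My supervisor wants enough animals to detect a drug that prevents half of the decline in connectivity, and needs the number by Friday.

My calculation depends on how much of that decline is neural. These windows sat in the beam, which can degrade their optics, and noisier signals correlate less. Subtracting shams cannot fix this, since their windows were never exposed. Memantine will not restore a window, so I could overestimate the achievable benefit and order too few mice.

I need an effect estimate from animals irradiated before implantation. I will propose randomizing age-matched mice to radiation or sham, dropping the baseline, and implanting everyone one to two weeks after treatment if healthy, although that interval is untested. After recovery and habituation, we will image both groups at four, eight, and twelve weeks, checking brightness and vessel sharpness.

For 80% power at two-sided 5% significance, I can then use n ≈ 16σ²/d² per group. Here d is half the gap between cohorts, and σ is the standard deviation between mice.

Friday's number must be labeled provisional. The optical problem is poorly documented and its size is unknown, so I cannot dismiss the decline either. Electrophysiology could check it.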